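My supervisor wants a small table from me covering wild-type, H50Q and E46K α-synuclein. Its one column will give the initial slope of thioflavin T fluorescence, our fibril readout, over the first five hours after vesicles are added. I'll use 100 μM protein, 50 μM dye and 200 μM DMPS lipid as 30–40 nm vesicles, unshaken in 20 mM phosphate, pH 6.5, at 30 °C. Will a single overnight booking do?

These variants make me think about run length. In this mixture, H50Q starts low and reaches about 30 times the wild-type signal by 100 h. E46K is still below wild type at that point, then reaches roughly 50 or more times its signal by 400 h. Anyone ranking eventual signals, or declaring that a variant never aggregates, needs a 400 h plate with a late-rising control.

My table, though, asks for the slope during the first five hours. Every reading that enters that number will be recorded before I go to bed. Whatever sets off the later surges, they cannot change those readings, so waiting would add nothing to the answer.

I'll set up the ordinary triplicates with lipid-free blanks and start reading promptly after adding the vesicles. Then I'll subtract the blanks, fit the early stretch of each trace and give the mean slope and its spread in fluorescence units per hour. The column heading will state the five-hour window. I'm taking the overnight slot.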